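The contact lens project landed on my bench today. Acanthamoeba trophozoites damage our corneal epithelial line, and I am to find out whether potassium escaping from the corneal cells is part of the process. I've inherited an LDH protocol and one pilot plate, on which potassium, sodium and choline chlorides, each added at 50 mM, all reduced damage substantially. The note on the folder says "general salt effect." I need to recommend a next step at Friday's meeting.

I can't accept that label yet. Three salts near their maximum effect can look alike even if one is several times more potent. What I need is the concentration at which each gives half its protection, the IC50.

I'll make six twofold dilutions of each, starting at 50 mM, plus a potassium sulfate series starting at 25 mM. Salts go in immediately before trophozoites, and I'll sample as soon as lysis is measurable. Every dose gets amoeba-free partners for background subtraction and for excluding harmful concentrations.

With unsupplemented killing scaled to 100, I'll fit B + (100 − B)/(1 + (c/IC50)^h), taking c as added cation, B as the floor and h as the slope. I'll call protection selective if sodium and choline have reliably higher IC50s than KCl, judged by confidence intervals, and the sulfate tracks KCl.

I don't know that the curves will separate for Acanthamoeba, so Friday's proposal is to find out. If they do, corneal channel knockdown and the timing of potassium loss come next, since the salts could be affecting the amoebae.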